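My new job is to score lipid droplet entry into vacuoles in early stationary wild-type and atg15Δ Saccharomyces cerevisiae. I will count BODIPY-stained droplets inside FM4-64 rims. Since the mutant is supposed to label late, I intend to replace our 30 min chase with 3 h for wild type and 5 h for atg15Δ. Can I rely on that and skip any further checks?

Yes, early stationary atg15Δ lags, and many cells retain surface and punctate dye at 3 h. And yes, 3 h is a workable start, given the reportedly slower delivery after log phase.

But I cannot bank on 5 h. It has not been shown to finish the labelling, and if those cells are stalled or dying, it won't. False rims would corrupt my droplet counts.

I will count cleanly labelled cells in both strains after each chase, staggering pulses to match culture age. I will keep 5 h only if it improves labelling, and use a validated independent marker if rims stay incomplete.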